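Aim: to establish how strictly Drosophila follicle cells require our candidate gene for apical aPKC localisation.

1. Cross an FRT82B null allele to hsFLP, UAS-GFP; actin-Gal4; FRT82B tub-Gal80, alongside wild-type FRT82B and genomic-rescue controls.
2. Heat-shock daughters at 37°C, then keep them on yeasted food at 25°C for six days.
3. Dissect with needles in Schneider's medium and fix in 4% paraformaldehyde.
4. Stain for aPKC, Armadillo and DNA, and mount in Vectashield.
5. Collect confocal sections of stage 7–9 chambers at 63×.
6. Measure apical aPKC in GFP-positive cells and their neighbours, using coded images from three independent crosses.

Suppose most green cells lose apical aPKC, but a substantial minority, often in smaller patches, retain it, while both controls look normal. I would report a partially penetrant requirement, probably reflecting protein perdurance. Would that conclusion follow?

Green fluorescence in this system reports escape from Gal80 repression, which is only an indirect sign that a cell lacks the candidate gene. The cross should label homozygous mutant cells correctly in most cases, but the conclusion rests on the exceptions.

Perdurance is superficially attractive because small clones have undergone fewer divisions and diluted their inherited protein less. However, follicle cells take roughly four to five days to progress from the germarium to these stages in well-fed females. After six days, many induced clones should derive from stem cells or their early daughters and have divided repeatedly. A small patch, particularly in one section, need not be a young clone.

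There is also a route to green cells that are not mutant. Follicle cells remain connected by ring canals, through which soluble GFP can pass into related cells that retain the gene. Sporadic failure of Gal80 repression could likewise produce small green patches. Such cells would keep apical aPKC even if the requirement were absolute. Neither control would reveal this, because correctly and incorrectly labelled cells both have normal aPKC in wild-type and rescued tissue.

Needle damage can disturb apical staining and let GFP leak out, but it should not create green cells with intact polarity, and it would affect controls too. Neighbouring cells provide a reasonable reference for staining and imaging depth, while rescue argues against a linked mutation.

The result would support a requirement with good confidence, but calling it partially penetrant carries a real risk of understating its strictness. Even true perdurance would mean that the protein was still present, rather than dispensable. One addition is warranted: stain for the candidate protein alongside aPKC and score cells by its presence. Retention confined to protein-positive cells would fit a strict requirement, whether through mislabelling or perdurance, whereas retention without detectable protein would favour a partial one. Until then, the minority should be reported as unexplained.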